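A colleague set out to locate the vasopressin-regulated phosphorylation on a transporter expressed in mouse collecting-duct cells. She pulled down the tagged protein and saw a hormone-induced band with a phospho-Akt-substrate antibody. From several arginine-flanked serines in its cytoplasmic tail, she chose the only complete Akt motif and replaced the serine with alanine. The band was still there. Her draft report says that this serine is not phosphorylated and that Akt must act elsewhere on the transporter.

Neither conclusion follows from this blot. Vasopressin raises cAMP in these cells, and the antibody can bind PKA-type sites that have no −5 arginine. If several tail serines respond, the band should survive even when the deleted site was heavily phosphorylated.

She should keep her serine on the candidate list and compare treated with untreated transporter by mass spectrometry, recording any unobserved stretches. Each responsive site with upstream basic residues should then be mutated alone and in combination. For every construct, she needs the ratio of phospho-signal to recovered transporter, with and without hormone. The mutant's rise in that ratio, divided by the wild-type rise, gives the fraction retained. There is too little evidence to forecast those fractions.

Once a combination removes induction, she should check that it still transports. That result implicates the group, and individual add-backs can show which members the antibody sees. Site-specific antibodies, validated on the matching mutants, can confirm phosphorylation of the native transporter.

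Naming Akt requires separate evidence, starting with Akt and PKA inhibitors and a known substrate of each as controls.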